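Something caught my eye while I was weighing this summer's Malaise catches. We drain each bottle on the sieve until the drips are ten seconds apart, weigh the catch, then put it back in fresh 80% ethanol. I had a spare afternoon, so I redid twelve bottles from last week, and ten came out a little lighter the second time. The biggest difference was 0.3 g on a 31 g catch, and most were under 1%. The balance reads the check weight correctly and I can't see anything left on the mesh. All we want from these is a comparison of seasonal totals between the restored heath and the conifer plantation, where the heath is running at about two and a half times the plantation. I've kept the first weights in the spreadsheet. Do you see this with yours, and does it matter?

A small drop on reweighing is normal for catches stored in ethanol, and it doesn't matter for your comparison. Your largest difference is about 1%, while the heath is running about 150% above the plantation. Even if the whole error fell on one habitat, a ratio of 2.5 would move by only about 0.03.

Ten of twelve going the same way suggests a slight real loss, most likely because the fresh ethanol draws a little more water and soluble material, including fats, out of the insects. Ethanol is also less dense than water, so the liquid held in the catch weighs less as it exchanges. Small differences in draining add some scatter.

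Keep the first weights, as you have, since they all come from the same stage of handling. There's no need to apply a correction or redo the other bottles. Carry on with the same drip rule, and keep the time between collection and weighing broadly similar for both habitats.

Your spare afternoon has also given you a useful line for the methods: twelve catches reweighed after a week in fresh 80% ethanol differed by about 1% at most.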